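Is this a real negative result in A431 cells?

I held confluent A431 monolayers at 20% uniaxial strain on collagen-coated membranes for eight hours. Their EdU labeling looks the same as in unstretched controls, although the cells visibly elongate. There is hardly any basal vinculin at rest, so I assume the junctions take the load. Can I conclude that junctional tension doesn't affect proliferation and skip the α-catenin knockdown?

Not yet, because two opposing signals could give you that result. The membrane pulls on cells through their matrix attachments, which can switch on growth-promoting focal adhesion kinase (FAK) while loaded junctions suppress growth. Sparse resting vinculin doesn't exclude this.

Repeat the experiment with FAK blocked in both stretched and static chambers, from two hours before loading until fixation. Try 10 µM PF-573228, then find the lowest dose that prevents the stretch-induced rise in basal FAK pTyr925 while cells stay attached and cycling. Keep a vehicle pair, and pulse EdU for the final two hours under strain.

Do the α-catenin and control knockdowns with the inhibitor present. Otherwise you would be trying to abolish a difference you cannot see.

For each condition, calculate R = stretched EdU fraction / static EdU fraction, and compare log R over four or more independent runs. If the inhibitor pushes R below one and α-catenin depletion brings it back, that supports a hidden junctional brake.

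The evidence for this is narrow and reports conflict, with some epithelia dividing more under junctional load. Test it in your cells, ideally with a second FAK blocker too.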